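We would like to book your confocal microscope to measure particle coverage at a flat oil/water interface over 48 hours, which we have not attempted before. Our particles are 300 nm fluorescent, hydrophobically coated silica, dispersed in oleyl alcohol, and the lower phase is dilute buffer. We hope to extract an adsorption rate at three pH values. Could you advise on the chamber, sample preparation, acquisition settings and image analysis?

This is feasible, but I would book a half-day pilot and one overnight run first. The main difficulty is separating adsorption from settling. I estimate that your particles will sink about 0.3 mm in 48 hours, or much farther if they aggregate, and confocal sectioning cannot distinguish an adsorbed particle from one resting just above the interface.

Use a sealed glass chamber with a #1.5 coverslip base, pinning the interface at the edge of a thin ring 5 to 10 mm across. On an inverted stand, keep the buffer 100 to 150 µm deep, within the working distance of a 40x or 60x water objective of NA 1.1 to 1.2. Use a nonevaporating immersion fluid matched to water and hold the temperature steady.

Test the dispersion before presaturating the oil, because dissolved water can make coated silica clump and settle even onto an interface that repels it. Oleyl alcohol may take up too little water for this, so stand dispersions in dry oil, saturated oil and dry oil over buffer for 48 hours, in glass at your working depth. If they stay dispersed, equilibrate the liquids without shaking, then check the pH. If water speeds settling, start with dried oil and fit only the period before clusters arrive.

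Start near 0.005 wt% so that the particles remain countable. Match ionic strength across the buffers, and take oil addition as time zero. Avoid fluorescein labels if possible, since their brightness depends on pH.

Locate the interface by reflection and track it throughout. Start with a 1 Airy unit pinhole, 80 nm pixels and 10 µm stacks in 0.4 µm steps at low power. Image five fields every 5 minutes for an hour, then every 30 minutes, saving an unexposed field to check bleaching. Aim for three chambers per pH and a particle-free blank.

Count particles with TrackMate or trackpy, scoring clusters separately, and take the initial slope of number per area against time. Short movies help here, because adsorbed particles stay in plane while unattached ones wander vertically. Finish with a gentle rinse with clean oil to see what remains attached.

If all three rates match the supply expected from diffusion and settling, transport is masking any pH effect, or you are counting unattached sediment. If almost nothing attaches, try 10 to 50 mM salt to screen repulsion. If the layer becomes too crowded to count, use calibrated intensity.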